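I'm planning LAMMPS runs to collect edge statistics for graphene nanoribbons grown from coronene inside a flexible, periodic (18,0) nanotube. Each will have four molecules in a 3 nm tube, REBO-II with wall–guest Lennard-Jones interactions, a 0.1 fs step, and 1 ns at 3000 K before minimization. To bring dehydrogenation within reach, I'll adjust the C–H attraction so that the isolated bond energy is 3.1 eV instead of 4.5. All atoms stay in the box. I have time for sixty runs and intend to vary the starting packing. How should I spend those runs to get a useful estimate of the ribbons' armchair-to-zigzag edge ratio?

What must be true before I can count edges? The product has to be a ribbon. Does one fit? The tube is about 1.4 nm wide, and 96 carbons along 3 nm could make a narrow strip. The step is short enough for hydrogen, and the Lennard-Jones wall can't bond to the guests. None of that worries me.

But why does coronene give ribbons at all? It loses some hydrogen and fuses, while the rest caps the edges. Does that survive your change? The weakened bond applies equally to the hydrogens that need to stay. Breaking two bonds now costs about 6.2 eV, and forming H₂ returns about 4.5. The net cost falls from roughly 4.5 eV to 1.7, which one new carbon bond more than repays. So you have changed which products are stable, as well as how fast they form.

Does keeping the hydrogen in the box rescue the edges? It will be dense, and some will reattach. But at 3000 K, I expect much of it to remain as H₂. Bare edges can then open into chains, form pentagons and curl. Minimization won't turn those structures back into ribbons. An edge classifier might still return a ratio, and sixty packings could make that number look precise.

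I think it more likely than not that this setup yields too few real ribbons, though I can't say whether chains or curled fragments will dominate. Would restoring the normal bond solve it? Then hydrogen would stay put and block fusion, which was your original difficulty. Much more heat would endanger the tube. You need an intermediate bond that frees some carbons to join while leaving the edges capped.

Where that lies is a finding from numerical experiments, and the evidence is limited. Ribbons form at roughly 3.7 to 4.0 eV, while much weaker bonds tend to give cages or short inner tubes. Starting from standard REBO-II, raising only the attractive C–H exponent from 1.4344 to 1.54 Å⁻¹ gives about 3.8 eV.

I would drop 3.1 eV and spend sixteen runs scanning that exponent from 1.50 to 1.57 in steps of 0.01, with two packings each, because the window can be very narrow. Choose a value giving many hexagons, a flat product and hydrogen on its edges. Hexagons alone won't do, since cages have them too. Give the remaining 44 runs to different packings at that value, treating each ribbon as one observation of the edge ratio.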